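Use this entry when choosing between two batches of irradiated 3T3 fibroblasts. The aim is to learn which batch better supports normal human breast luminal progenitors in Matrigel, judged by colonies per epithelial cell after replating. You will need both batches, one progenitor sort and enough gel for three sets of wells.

Colony counts rise because feeders themselves increase colony-forming frequency. That can obscure an estradiol response, but here the fibroblasts are the treatment and belong in the gels.

1. Seed progenitors equally throughout, so that density cannot explain a difference.
2. Add equal numbers of each batch to separate gels, so that the comparison is fair.
3. Keep the third set feeder-free to check the boost, since results vary among labs.
4. Run identical colony assays so that counts are comparable, and choose the batch that raises frequency most over the control.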